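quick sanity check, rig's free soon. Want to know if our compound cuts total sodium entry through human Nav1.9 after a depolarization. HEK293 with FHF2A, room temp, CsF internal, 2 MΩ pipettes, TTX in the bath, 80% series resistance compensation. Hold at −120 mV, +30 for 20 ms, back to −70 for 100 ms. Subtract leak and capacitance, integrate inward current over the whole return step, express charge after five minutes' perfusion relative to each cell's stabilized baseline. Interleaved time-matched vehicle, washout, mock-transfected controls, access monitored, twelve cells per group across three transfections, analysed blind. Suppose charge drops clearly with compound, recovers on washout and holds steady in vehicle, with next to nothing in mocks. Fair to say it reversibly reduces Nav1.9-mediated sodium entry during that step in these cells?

The first thing to size up is the clamp. A 2 MΩ pipette gives roughly 4 MΩ access, leaving about 0.8 MΩ after compensation. Even a 2 nA tail then produces under 2 mV of error, and a 15 pF cell settles in tens of microseconds. Nav1.9 closes over milliseconds or longer, so we lose very little charge beneath the capacitive transient. It also inactivates slowly, so 20 ms at +30 mV should leave plenty of channels open for the return.

Could altered kinetics fool us? A compound that halved the tail's peak but tripled its decay time would look inhibitory by amplitude while admitting about 50% more sodium. Because we integrate the whole return step, we capture that tradeoff. Current might continue beyond 100 ms, especially with fluoride shifting activation negative, but our claim covers only that step. Likewise, slower activation, faster closing and pore block would all be real ways of reducing entry within it.

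Then we have drift and contamination. Fluoride can change Nav1.9 currents over minutes, which overlaps our perfusion time, but stable baselines, steady vehicle responses and recovery on washout together make drift unconvincing. A 5 pA leak error contributes 0.5 pC, against roughly 5 pC for a 500 pA tail decaying over 10 ms. That could blur a marginal effect, but is unlikely to create a clear, reversible one. TTX and nearly empty mocks argue against endogenous channels, while internal caesium suppresses potassium currents. At −70 mV we are far from sodium reversal, so inward charge is a good measure of sodium entry.

With those results, the risk of a misleading reading looks low, and I am quite confident in the wording you propose. We can go ahead as planned and say that the compound reversibly reduces Nav1.9-mediated sodium entry during that return step in these cells.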